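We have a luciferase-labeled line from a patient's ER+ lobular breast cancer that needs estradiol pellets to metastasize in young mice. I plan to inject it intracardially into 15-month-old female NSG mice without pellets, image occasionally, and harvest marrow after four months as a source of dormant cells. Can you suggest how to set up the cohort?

First find out whether your cells stay quiet in old hosts. Some FGFR1-amplified ER+ lines grow in the brain and body of aged NSG mice without added estradiol, so your line's requirement in young animals may not carry over.

Pilot it unsupplemented in aged mice and young ovariectomized mice for three to four months, imaging head and body separately. If the aged mice show more growth, plan from their rates. If neither group develops disease, verify the cells in young supplemented mice. Until you have that answer, set monitoring and humane endpoints for systemic disease.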